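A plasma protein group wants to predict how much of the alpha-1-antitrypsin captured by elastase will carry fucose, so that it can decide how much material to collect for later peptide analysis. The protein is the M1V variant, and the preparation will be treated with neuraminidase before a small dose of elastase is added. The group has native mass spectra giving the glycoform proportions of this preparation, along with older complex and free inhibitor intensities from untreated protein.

First, set the fucose preference to one for this desialylated preparation, instead of importing it from the older spectra. The prediction follows from how the peaks arise.

Glycoforms compete for scarce elastase, and each ends up divided between a complex intensity C and a free intensity U. Define R = C/U. For matching forms with one fucose or none, define F = R₁/R₀. Rearranging gives C₁/C₀ = F × U₁/U₀. If p is the fucosylated fraction of that pair's free signal, its fraction of the complex signal is

q = Fp/(1 − p + Fp).

In sialylated M1V, F exceeds one, so fucose is enriched in complexes. Core fucose appears to act through the sialylated arm tips, however, and neuraminidase removes the advantage while leaving the fucose attached. With F = 1, q = p, which also equals the starting fraction. The older F would predict enrichment that never occurs, and you would collect too little.

Verify F in three or more independent experiments, and again for any new protein or variant. It describes intensities and is not an equilibrium constant.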